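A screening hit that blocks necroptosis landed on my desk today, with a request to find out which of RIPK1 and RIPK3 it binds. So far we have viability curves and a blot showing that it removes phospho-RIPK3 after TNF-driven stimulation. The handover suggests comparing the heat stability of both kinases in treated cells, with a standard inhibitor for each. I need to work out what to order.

What would let me believe a negative result? I need a control that responds in the same assay. For cellular RIPK1, I have Nec-1s in mouse or GSK′481 in human. For RIPK3 I would reach for GSK′872, but despite binding the purified kinase, it leaves the cellular melting curve on top of vehicle in both species. An unmoved curve for our hit would therefore tell me nothing. The evidence is limited and could hide small shifts, so I can look in our cells, but I won't depend on it. Our phosphorylation blot is also ambiguous, since RIPK1 inhibition alone would explain it.

Recombinant RIPK3 kinase domain from our species therefore heads the order. I will measure its melting temperature with SYPRO Orange, diluting the hit threefold from 30 µM beside vehicle and 30 µM GSK′872. An ADP-detection assay follows, with 1 µM GSK′872 marking complete inhibition. Only if the reference shifts and inhibits the protein, and our hit does neither, will I write that it probably spares this domain.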